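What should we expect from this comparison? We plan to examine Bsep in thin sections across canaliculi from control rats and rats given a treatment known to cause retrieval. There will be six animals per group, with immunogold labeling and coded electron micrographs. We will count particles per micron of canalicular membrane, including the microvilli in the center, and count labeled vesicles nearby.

A thin cut through a partly empty structure does invite confusion between absent label and absent membrane. It arises when the image can't show which of the two you have. In confocal profiles, a dim canalicular center may be lumen or depleted microvilli, which is probably why junction-to-cytoplasm ratios that omit the center work better there.

Electron microscopy, however, shows the membrane whether or not it carries gold. Open lumen adds no length to your denominator, while a depleted microvillus adds length with few particles. These are the conditions in which ordinary labeling density works.

Expect fewer particles per micron in treated rats, provided that Bsep leaves faster than membrane does, along with more labeled vesicles. Keep the central microvilli in the count and proceed as planned.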